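In the gut lymph nodes of two-week-old mice, about half of one subset of Thetis immune cells shows no signal for RORγt, the marker used to define them. A cell sorter told to require it discards these real members unseen. Any compulsory marker can do this, leaving a collection that seems to confirm the definition used to gather it.

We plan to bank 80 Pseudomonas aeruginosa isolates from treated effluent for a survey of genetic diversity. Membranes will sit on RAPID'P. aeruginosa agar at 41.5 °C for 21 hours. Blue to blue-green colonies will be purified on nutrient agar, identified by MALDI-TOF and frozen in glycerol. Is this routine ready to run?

Entry to the bank depends on a single signal, and later identification can only remove wrong entries. It cannot restore real ones that lacked the signal. Here the picker is the sorter and blue is the marker, so the bank would fill slowly and represent only a minority of the target colonies.

On this agar, most true effluent colonies are tinged brown. There is also a problem beyond the sorting example, since purely blue or green colonies are mostly other species. The wider selection therefore needs a cheap confirmation, which direct restreaking provides. Amend the routine as follows.

1. From membranes with 10–80 colonies, pick about 120 blue, green, brown or mixed colonies.
2. Restreak directly on RAPID'P. aeruginosa agar, up to eight per plate, and incubate identically.
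3. Keep those regrowing in these colours. Expect to lose a quarter of the picks but hardly any P. aeruginosa.
4. Identify by MALDI-TOF before freezing, and adjust further picking to the first batch's yield.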